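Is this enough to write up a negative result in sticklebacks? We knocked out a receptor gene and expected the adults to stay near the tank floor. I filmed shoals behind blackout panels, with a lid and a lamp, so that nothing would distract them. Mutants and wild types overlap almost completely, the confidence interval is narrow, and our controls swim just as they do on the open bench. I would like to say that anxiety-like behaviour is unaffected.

You first need to film the mutants on that open bench. Your panels provide shelter, which may remove the very thing they overreact to. Wild types can behave identically in both places while a mutant changes drastically, so neither your controls nor your narrow interval settles this.

Run both genotypes uncovered in the middle of the room and enclosed, with the same tank, water depth and, if possible, brightness. Use fresh shoals of ten, allowing five minutes to settle and ten to record. Score all three vertical thirds, because some mutants gather at the surface only when enclosed.

Treat each shoal as one replicate. Calculate mutant minus wild type in each arrangement, then subtract the enclosed difference from the exposed one to test context dependence. Claim a negative only if the intervals rule out a meaningful effect in both, and describe the conditions.

This masking is known from one laboratory's zebrafish, and its frequency in sticklebacks is unknown. Comparing covered and uncovered home tanks is a cheap additional check.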